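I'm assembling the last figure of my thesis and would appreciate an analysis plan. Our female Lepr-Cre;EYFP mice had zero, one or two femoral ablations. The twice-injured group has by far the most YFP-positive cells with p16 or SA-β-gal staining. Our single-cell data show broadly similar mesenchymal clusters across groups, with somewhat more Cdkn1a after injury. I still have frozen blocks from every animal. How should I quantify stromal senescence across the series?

Your figure needs to show which cells are stained, because after two ablations they may be mostly adipocytes that inherited YFP from stroma. Similar clusters offer no reassurance. Dissociation loses most mature fat cells, so sequencing can miss their accumulation, and its Cdkn1a signal comes from a different population than your sections show.

Recut the blocks and pair each senescence stain with perilipin and LepR antibodies. Resolve ownership of positive nuclei in z-stacks, then classify YFP cells as adipocytes, perilipin-negative LepR-positive stroma, or other.

Make three panels, with one point per mouse for each class. Plot cells per marrow area, the percentage of that class that is marker-positive, and its share of all marker-positive YFP cells. If adipocytes grow more numerous across the series while their percentage positive stays level, you are seeing altered composition. A stromal claim needs the percentage within stroma to climb.

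Adipocyte predominance has a narrow evidence base, so write the legend after counting. Even if you confirm it, leave room for a senescent stromal minority.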